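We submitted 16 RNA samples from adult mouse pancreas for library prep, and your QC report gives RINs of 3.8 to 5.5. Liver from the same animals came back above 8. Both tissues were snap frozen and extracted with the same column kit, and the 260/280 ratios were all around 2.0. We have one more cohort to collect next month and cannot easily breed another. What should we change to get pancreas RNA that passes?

The likeliest cause is degradation by the pancreas's own RNases, during dissection or as frozen tissue thaws in lysis buffer. Your liver results suggest the general workflow is sound, and a 260/280 of 2.0 reflects purity rather than integrity. I would switch to homogenizing fresh pancreas immediately in TRIzol or an equivalent reagent.

Process one mouse at a time and take the pancreas first, ideally within a minute or two of death. Cut 20 to 30 mg from a consistent region with minimal squeezing, and homogenize it straight away in about 2 mL of ice-cold reagent with a rotor-stator. Too much tissue for the volume is a common reason for failure. Freeze the lysate on dry ice, store it at -80°C, and bank a second piece the same way.

For extraction, spin out debris, separate with chloroform, and take the aqueous phase well clear of the interphase. Add ethanol as your kit directs and finish on the column with DNase treatment. Keep the eluate on ice and freeze a separate QC aliquot. Adding RNase inhibitor helps protect against carryover.

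If you cannot homogenize beside the dissection, inject the pancreas with RNAlater until it swells, then cut it into small pieces in more RNAlater, since immersion alone penetrates too slowly. Snap freezing can also work if you grind under liquid nitrogen and add the powder to reagent while still frozen.

Before the cohort, compare fresh homogenization and RNAlater injection on two or three surplus mice and send us the RNA, aiming for RINs of at least 7. Include an aliquot without inhibitor held at 37°C for an hour. If only that one degrades, RNase is carrying over, so add a second phenol extraction.

Keep your existing samples too. If more than about half the RNA exceeds 200 nucleotides (DV200), ribosomal depletion libraries should give usable gene-level counts, provided quality is similar across groups. That is also your fallback for the new cohort.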